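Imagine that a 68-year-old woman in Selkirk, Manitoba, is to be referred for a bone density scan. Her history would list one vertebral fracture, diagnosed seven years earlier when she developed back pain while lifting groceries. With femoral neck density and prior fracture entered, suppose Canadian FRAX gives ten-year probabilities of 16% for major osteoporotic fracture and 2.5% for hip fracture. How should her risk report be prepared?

In Manitoba scan referrals, major osteoporotic fracture incidence is about 30% higher than Canadian FRAX predicts after a clinical vertebral fracture or multiple fractures more than two years old.

**Why isn't entering her fracture sufficient?**

The shortfall remains with both prior fracture and bone density included. The probable reason is that FRAX takes only a yes or no, and so cannot distinguish fracture sites or counts.

**Which of her probabilities should change?**

Multiply the major fracture figure by 1.3, giving 20.8%. Leave the hip figure at 2.5%, since a vertebral fracture alone brings no clear excess for that outcome. Her adjusted estimate crosses a 20% threshold, and many guidelines would class her as high risk from the vertebral fracture itself.

**What if she had instead broken her forearm and humerus in separate minor falls, both over two years earlier?**

Two low-trauma fractures call for both adjustments, with 1.3 applied to major fracture probability and 1.7 to hip probability. From the same starting scores, report about 21% and 4.3%.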